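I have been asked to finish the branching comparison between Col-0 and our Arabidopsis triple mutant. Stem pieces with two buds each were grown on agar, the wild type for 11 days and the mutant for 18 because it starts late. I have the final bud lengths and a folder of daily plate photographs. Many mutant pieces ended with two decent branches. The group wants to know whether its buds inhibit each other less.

Before answering, I need to know whether those branches grew at the same time. A dominant branch can stop and let the suppressed bud catch up. The relative growth index (RGI, longer length divided by combined length) would then slide from nearly 1 toward 0.5 despite strong competition. I can't dismiss this as an occasional oddity, because in some genotypes it happens often enough to lower the mean. Nor does the extra week guarantee a matched stage, since starting late needn't mean stopping late.

So I'll measure the photographs and plot top against bottom length for each explant, joining successive days. A diagonal means simultaneous growth, a path along an axis means dominance, and an axis followed by a sharp turn toward the diagonal means sequential growth. I'll count these by genotype and check on length-versus-time curves whether the second bud started only as the first slowed.

I'll calculate RGI only for explants with a bud exceeding about 2.5 mm/day, reporting percentage active, lag and maximum rate separately. I'll write "weaker competition" only if the mutant shows more simultaneous growth.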